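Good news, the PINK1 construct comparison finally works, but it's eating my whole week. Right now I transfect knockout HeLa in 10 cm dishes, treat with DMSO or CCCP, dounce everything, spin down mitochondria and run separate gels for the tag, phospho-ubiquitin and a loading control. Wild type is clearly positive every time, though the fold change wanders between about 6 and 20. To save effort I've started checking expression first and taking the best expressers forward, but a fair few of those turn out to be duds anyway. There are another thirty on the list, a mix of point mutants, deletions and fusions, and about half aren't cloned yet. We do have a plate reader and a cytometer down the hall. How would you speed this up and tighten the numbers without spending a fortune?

I'd move to a 96-well phospho-ubiquitin flow assay and drop the fractionation. Stop picking the best expressers, since inactive PINK1 can accumulate perfectly well. Flow lets you compare activity at matched expression.

1. Seed about 10,000 cells per well and transfect the next day with 50 to 100 ng DNA, including a GFP marker. Put wild type, kinase-dead and empty vector on every plate.
2. After 24 hours, treat duplicate wells with DMSO or 10 µM CCCP for three hours.
3. Trypsinize, fix in 4% formaldehyde for 15 minutes, permeabilize with 0.1% Triton and stain for phospho-Ser65 ubiquitin and your tag.
4. Gate on the same low to moderate GFP window, subtract the kinase-dead median and report percent of wild type across three independent transfections. Your fold change probably wanders because you're dividing by a DMSO signal near zero.

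Pilot this with wild type and two known duds, then screen the constructs you already have. Those results may shorten your cloning list. If you need active constructs, postpone direct outer membrane anchors, which bypass the TOM import complex, and deletions into the helix at residues 111 to 135, which helps PINK1 engage TOM. Both can express well without activating. This may not hold in every system, so test one of each before dropping any. Keep the DMSO wells to catch any constitutive activity.

If your antibody stains poorly, use whole-cell lysates from 12-well plates on one two-colour blot with a total protein stain. A sandwich ELISA on the plate reader also works, but costs more. Save douncing for the few constructs whose localization needs explaining.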